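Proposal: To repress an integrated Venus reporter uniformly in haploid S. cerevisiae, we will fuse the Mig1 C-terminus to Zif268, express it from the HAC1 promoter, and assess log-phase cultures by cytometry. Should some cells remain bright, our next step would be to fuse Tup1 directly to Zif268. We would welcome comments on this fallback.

Review: The fallback changes the silencing machinery while leaving its aim just as broad. A protein with a short recognition site has many unintended landing places, and making repression more direct may make it more harmful at all of them.

Zif268 has roughly 90 chance matches in yeast. With Mig1, which recruits Tup1 indirectly, cells do grow, but divide into repressed and unrepressed populations. The proposed rescue would probably extend firm silencing to essential genes, trading a mixed culture for none.

Zif268–Tup1 can give no pickable colonies even at this moderate expression, however well cells tolerate other Zif268 fusions. Change the DNA-binding domain instead. Join TetR to Tup1 through an SV40 nuclear localisation linker, and put four tet operators in the reporter's promoter. Expect normal growth and, from a plasmid, over 90% dark cells. The small bright remainder may reflect plasmid loss.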